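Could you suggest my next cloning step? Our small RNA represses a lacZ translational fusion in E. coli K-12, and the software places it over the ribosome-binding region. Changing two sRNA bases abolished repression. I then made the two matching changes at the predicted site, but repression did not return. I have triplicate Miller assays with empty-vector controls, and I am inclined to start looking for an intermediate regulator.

Treat the result as inconclusive. Those sRNA bases may pair at two sites, so you could have broken two duplexes and repaired one.

Scan the leader and early coding region against the 10–15 sRNA nucleotides around your mutation, masking the top hit and keeping weak matches and wobble pairs. If another site appears, compensate each separately and both together. Assay these reporters and the original with empty vector, wild-type sRNA and mutant sRNA. If only the combined reporter switches its response to the mutant sRNA, both sites contribute through direct pairing.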